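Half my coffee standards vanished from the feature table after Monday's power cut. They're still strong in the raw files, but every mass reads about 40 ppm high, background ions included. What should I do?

Your mass calibration has almost certainly shifted. A uniform 40 ppm error that includes background ions points to the instrument, and the standards have probably fallen outside your software's matching window. Recalibrate before running anything else, and keep the raw files, because they should be recoverable.

The likeliest cause is that the instrument was run before its temperature and electronics had settled, or is using a calibration that no longer fits. Check that the vacuum and room temperature are back to normal, let it stabilize with the electronics on (overnight if it vented or cooled fully), and calibrate in each polarity you use. The restart may also have loaded an old calibration file or disabled lock mass correction, so check the file date and that the reference solution is flowing.

To tell these apart, plot the error of one background ion across the runs since Monday. A changing error suggests settling, while a constant one suggests a stale calibration. Missing reference ions point to the delivery system. If they're present, they may be outside the lock mass search window.

For the existing data, recalibrate copies in the vendor software using known ions across your mass range, then export and process them again. If the error really is constant in ppm, dividing every m/z by 1.000040 will do, but correct each file separately if it drifts. Verify the result on standards you didn't use for the correction. As a quick diagnostic, widening the matching tolerance to 60 ppm should bring the missing ones back, but don't leave it there, as it invites false matches. Recheck the surviving standards too, since they may be misassigned.

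Before restarting the queue, inject your standard mix and look for your usual accuracy, typically within 5 ppm. In positive mode, caffeine should read 195.0877. If calibration fails, won't hold, or resolution remains poor, call the service engineer and reinject the affected samples once it's fixed.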